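How do we know that a label picks out only what it is supposed to?

Calcein is a fluorescent dye used to follow bone growth in live zebrafish. On the lower jaw it also enters the dead cells capping small spikes of skin. These add to the apparent bone signal, and when they are shed, the fish seems to lose mineral.

The Legiolert water test scores brown or cloudy culture wells as Legionella pneumophila. Other bacteria can change the wells in the same way, so an outlet that they colonise can look heavily contaminated with Legionella week after week.

Each label is being trusted in a setting that contains something else able to trigger it.

**Exercise**

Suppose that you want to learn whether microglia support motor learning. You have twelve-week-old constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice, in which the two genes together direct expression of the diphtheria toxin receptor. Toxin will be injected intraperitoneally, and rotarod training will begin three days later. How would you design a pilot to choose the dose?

**Solution**

Markers chosen within one organ will here select cells across a whole body, and any others that share them may be removed too. The gene pair corresponds to the dye or the well colour, and microglia to bone or Legionella. Only expression data can identify the counterpart of the skin caps and other bacteria: adult lung interstitial macrophages, which express both genes strongly. Any effect of losing them would be blamed on microglia. Unlike stray fluorescence, that loss cannot be masked afterwards.

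These lung cells vanish at 50 ng per mouse, roughly a tenth of the dose known to reduce microglia. Choose tissues by screening both genes across organs, always including lung. Test 0, 50, about 150 and 500 ng, alongside toxin-treated littermates lacking the receptor. Harvest brain and peripheral tissues together on days 1, 3 and 7, because after 50 ng the lung population is back within a week.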